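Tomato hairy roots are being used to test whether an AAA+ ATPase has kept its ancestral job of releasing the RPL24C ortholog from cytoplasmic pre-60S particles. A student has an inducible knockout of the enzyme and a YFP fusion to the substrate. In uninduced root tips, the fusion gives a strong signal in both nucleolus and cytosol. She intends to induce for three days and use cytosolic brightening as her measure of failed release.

**If the cytosol does not brighten, can she conclude that release continues?**

She cannot. Fluorescence counts free and bound molecules alike, so losing free protein can conceal retention. In Arabidopsis, RPL24C-YFP has a similarly bright baseline and actually fades from the cytosol when release is blocked, opposite to the yeast and human response.

**What should she image instead?**

She needs a nucleolar shuttling factor that leaves the particle only after the substrate does. The tomato equivalent of Arabidopsis YFP-NOG1-1 is the first candidate. After confirming that its cytosolic signal is normally faint, she should image induced and control tips with matched settings and look for higher mean cytosolic intensity minus background. Support in plants is slim and the release order comes from yeast, so her own control roots must define a meaningful increase.

**What would establish that the substrate itself is retained?**

She should collect cytosolic 60S fractions from sucrose gradients for mass spectrometry. After normalization to total signal, the RPL24C, NOG1 and BUD20 orthologs should exceed control levels. Imaging alone could reflect another maturation defect.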